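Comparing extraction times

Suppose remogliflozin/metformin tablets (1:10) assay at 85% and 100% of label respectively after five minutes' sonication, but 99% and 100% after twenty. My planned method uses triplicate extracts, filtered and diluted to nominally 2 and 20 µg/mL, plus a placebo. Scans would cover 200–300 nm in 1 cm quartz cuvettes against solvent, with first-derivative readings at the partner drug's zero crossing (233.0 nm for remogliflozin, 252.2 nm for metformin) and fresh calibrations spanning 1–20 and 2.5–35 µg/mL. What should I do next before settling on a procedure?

With ten times as much metformin as remogliflozin, I'd first consider whether metformin is leaking into the 233.0 nm reading, since a small error in its zero crossing could matter at 2 µg/mL. To explain your result, though, that leakage would have to change by the equivalent of 0.28 µg/mL remogliflozin between extracts. Metformin is at 100% in both, so its contribution should be the same. A constant offset remains possible, but it wouldn't create a 14-point rise.

Longer sonication could also warm the extract and evaporate solvent, but that would concentrate both drugs, and metformin hasn't moved. The natural reading is that metformin dissolves quickly while remogliflozin needs more than five minutes.

Next, run your planned method on separate extracts sonicated for about 10, 15, 20 and 30 minutes, cooling them before making up to volume. If remogliflozin holds near 99% at 20 and 30 minutes, as I'd expect, adopt twenty minutes with the bath conditions specified. A pure 2 plus 20 µg/mL mixture run alongside will confirm the absolute recovery.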